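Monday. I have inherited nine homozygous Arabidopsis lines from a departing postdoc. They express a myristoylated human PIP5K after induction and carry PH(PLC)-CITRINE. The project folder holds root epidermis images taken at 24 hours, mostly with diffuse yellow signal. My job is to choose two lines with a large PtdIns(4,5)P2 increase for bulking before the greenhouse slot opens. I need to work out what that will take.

I am tempted to drop the diffuse ones, but root PH(PLC) can look exactly like that when the lipid has soared. These pictures cannot eliminate anything. I need lipid numbers for all nine plus the parent, so I will book ³²P labeling and thin-layer chromatography for triplicate induced and mock samples. My two picks must show reproducible gains, beyond the parent's, in PtdInsP2 per total labeled phospholipid and in PtdInsP2/PtdInsP. I will also cross in a red PtdIns4P sensor, since its departure from the plasma membrane would back up the chemistry.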